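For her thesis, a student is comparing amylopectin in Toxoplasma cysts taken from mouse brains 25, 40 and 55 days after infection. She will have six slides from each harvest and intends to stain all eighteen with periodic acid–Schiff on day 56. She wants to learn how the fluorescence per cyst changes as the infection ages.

**1. How should she treat the slides on each harvest day?**

She should give them 30 minutes in 4% paraformaldehyde in phosphate-buffered saline and then leave them in plain buffer at 4 °C. Using this routine at all three harvests gives strong fluorescence and a common basis for comparison.

**2. A classmate warns that water removes carbohydrate and suggests methanol at −20 °C for both fixing and keeping the slides. What would that do?**

It would make the cysts fainter. She could probably still see the direction of change, but more pixels would land in the low intensity bins, suggesting less amylopectin than is present. Her classmate is thinking of soluble glycogen, whereas these granules are insoluble in water.

**3. Her oldest slides will wait 31 days and her newest only one. Does this matter?**

It might, because the storage limit in buffer has not been determined, and slide age could pass for infection age. She should stain portions of one preparation after one day and after 31 days, then image them with identical settings.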